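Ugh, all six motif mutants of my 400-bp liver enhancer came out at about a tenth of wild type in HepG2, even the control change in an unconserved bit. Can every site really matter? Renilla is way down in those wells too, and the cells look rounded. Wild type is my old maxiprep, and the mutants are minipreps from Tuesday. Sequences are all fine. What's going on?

It's almost certainly the DNA preps. Your mutants are all minipreps and your wild type is a maxiprep, and the rounded cells and low Renilla indicate toxicity, so you can't conclude anything about the sites yet.

1. Endotoxin or other carryover, such as salt or ethanol, is likeliest. Re-prep all seven plasmids side by side with an endotoxin-free midiprep kit, including wild type.
2. The miniprep concentrations may also be off, because RNA and genomic DNA inflate absorbance readings and upset the ratio of DNA to reagent. Measure with a dye assay such as Qubit, and run about 200 ng on a gel to check for mostly supercoiled plasmid.

The quickest test is to miniprep wild type the same way and transfect it alongside the old maxiprep. If it also crashes and rounds the cells, you have your answer. If you can't re-prep straight away, an endotoxin removal step and halving the DNA and reagent may get you by, as can changing the medium after about six hours.

For the real comparison, use two independent preps per construct, one Renilla master mix and a promoter-only control. Check that raw Renilla is within about twofold across constructs before trusting the ratios, since normalisation won't correct for sick cells. Your control mutation should then come back close to wild type.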